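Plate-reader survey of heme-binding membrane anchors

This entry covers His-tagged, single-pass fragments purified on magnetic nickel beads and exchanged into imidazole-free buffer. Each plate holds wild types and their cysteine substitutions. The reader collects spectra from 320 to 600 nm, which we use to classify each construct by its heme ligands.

1. Extract each wild type separately in fresh 1% Triton X-100 and 2% dodecyl maltoside, continuing in 0.1% and 0.2%, respectively. Detergent can dislodge a ligand without releasing heme, which replicate wells in one detergent cannot reveal.
2. Scan against matched buffer wells, because backgrounds differ. Paired peaks around 370 and 450 nm suggest two thiolates.
3. Screen mutants in whichever detergent preserves six-coordination, since an already disrupted site conceals their effects.
4. Record both outcomes, because evidence favoring Triton is limited and neither condition reproduces a membrane.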